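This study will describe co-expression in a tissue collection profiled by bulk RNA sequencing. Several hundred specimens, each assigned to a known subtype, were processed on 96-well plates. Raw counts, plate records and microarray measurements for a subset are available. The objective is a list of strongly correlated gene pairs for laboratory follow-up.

**Diagnosis.** Many genes' counts are not proportional to library size, so global scaling can create or conceal strong correlations, even within plates. Whatever PCA shows, we will first compute every normalized gene's Spearman correlation with log library size from filtered raw counts. If roughly 95% fall within ±2/√n for n specimens, scaling stands. An excess in either tail will trigger RUV-III correction.

**Correction.**

1. Within each subtype and plate holding at least 12 specimens, we will average log raw counts separately over the three largest and three smallest libraries.
2. We will centre each such pair on its mean and stack them. The top k right singular vectors form the rows of α.
3. Taking housekeeping genes as initial controls, we will estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹. Y holds sample-by-gene log counts, Yc its centred control columns, and αc the corresponding columns of α.
4. Correlations will come from Y − Wα, using the smallest k that removes dependence while preserving subtypes and known co-expression.

**Validation.** Correction can erase biology confounded with library size, so we will confirm key pairs by microarray. Cell composition will be examined separately.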